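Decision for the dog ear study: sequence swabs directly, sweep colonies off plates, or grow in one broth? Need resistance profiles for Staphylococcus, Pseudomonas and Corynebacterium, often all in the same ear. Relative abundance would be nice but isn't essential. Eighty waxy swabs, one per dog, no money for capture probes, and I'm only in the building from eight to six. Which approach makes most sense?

I'd sequence plate sweeps. Direct swabs often yield mostly dog DNA, while a single broth lets Pseudomonas overwhelm the slower Corynebacterium. Plates also fit your hours.

1. Vortex each swab in 1 mL saline with 0.1% Tween 80 to disperse the wax. Freeze half in 15 to 20% glycerol at −80 °C.
2. Spread 100 µL of neat and 1:100 suspension on sheep blood agar, Columbia CNA blood agar and MacConkey. CNA suppresses Pseudomonas so the Gram positives can grow.
3. Incubate at 35 to 37 °C, checking next morning and harvesting at 48 hours. Plating Monday to Wednesday avoids weekends.
4. Score growth for rough abundance, since sweep read counts are biased, and purify and freeze each colony type.
5. Sweep the CNA and MacConkey plates, extract separately with bead beating, and pool the DNA into one library per dog. Start with about 1 to 2 Gb each.

Pilot eight swabs to check Corynebacterium coverage, and sequence its isolates separately if staphylococci swamp it.

Sweeps can't always assign mobile resistance genes to a species, and genotype predicts Pseudomonas resistance poorly, so run susceptibility tests on the saved isolates, using broth microdilution for Corynebacterium. If every gene must be tied to its host, sequence isolates instead, at up to about 240 libraries.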